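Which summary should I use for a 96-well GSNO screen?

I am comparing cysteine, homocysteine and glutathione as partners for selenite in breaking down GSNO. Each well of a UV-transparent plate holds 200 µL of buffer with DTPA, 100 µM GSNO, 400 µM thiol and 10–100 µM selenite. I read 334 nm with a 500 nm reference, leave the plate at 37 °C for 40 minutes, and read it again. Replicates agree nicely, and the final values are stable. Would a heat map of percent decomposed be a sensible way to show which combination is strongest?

Best answer: Rerun the plate in kinetic mode before making that map. At these selenite levels, absorbance can drop as GSNO disappears, within about five minutes for cysteine, and then climb to a reproducible plateau from secondary products. Your reference wavelength does not cancel them. A well with no GSNO left can therefore appear to retain half, and your strongest combination may look weak.

1. Read the wells with GSNO alone, then dispense selenite followed by thiol. Collect spectra at 30-second intervals for about 30 minutes. Run only a few wells at once if the reader is slow.
2. For each well, graph A = A334 − A500 against time and locate the trough. Graph uncorrected A480 too, because an increase there exposes the products.
3. Calculate extent as (A_start − A_min)/A_start and give the time of the trough. This is the change that matters most. After a rebound, report "at least" that fraction, as the two phases can overlap, and look for loss of the 334 nm band.
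4. Fit A(t) = c + a·exp(−bt) to the declining points only. Put b or the half-time, ln(2)/b, in your heat map, since completed reactions all share the same extent.
5. Add wells with 0.5–3 µM selenite, where extent should be easier to read.

Include wells lacking GSNO to see the product signal, but do not automatically subtract them, because GSNO may affect product formation. Wells lacking selenite should change little. Verify release by Griess assay, remembering that recovering only around 70% as nitrite does not prove GSNO remains. To check turnover, supply more GSNO with 1 mM thiol so that thiol depletion does not confuse the result.

Expect cysteine to be fastest and glutathione slowest, so no single reading time will catch every trough. Return to endpoints only for combinations whose traces prove free of product absorbance.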